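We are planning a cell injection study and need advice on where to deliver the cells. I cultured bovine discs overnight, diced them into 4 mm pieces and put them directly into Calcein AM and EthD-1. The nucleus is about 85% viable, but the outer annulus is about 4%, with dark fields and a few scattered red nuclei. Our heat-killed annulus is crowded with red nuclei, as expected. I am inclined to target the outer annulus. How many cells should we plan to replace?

Your outer annulus has far fewer red nuclei than your killed tissue, although you score both as nearly dead. That suggests most of its cells are unstained. Calcein AM probably penetrates this matrix poorly, even after dicing, whereas EthD-1 still finds dead cells. Around nine in ten cells could be alive, so postpone choosing a site or dose.

Repeat the culture and include a disc dissected that day, since killed tissue cannot test live-cell labeling. Keep nucleus, inner annulus and outer annulus separate. Before staining, digest samples and both controls for one hour at 37°C with 1 mg/mL Collagenase P in serum-free, high-glucose DMEM. Then use 6.3 µM Calcein AM and 0.8 µM EthD-1 in serum-free DMEM for an hour at 37°C in darkness. Rinse twice, image promptly by confocal, and take 100 × green/(green + red) over three or more intact fields per piece.

Every fresh region should clear roughly 85%, with killed tissue near zero. The supporting evidence is modest, so confirm that killed pieces retain their red counts after digestion. Base your injections only on a deficit that remains against the matching fresh region.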